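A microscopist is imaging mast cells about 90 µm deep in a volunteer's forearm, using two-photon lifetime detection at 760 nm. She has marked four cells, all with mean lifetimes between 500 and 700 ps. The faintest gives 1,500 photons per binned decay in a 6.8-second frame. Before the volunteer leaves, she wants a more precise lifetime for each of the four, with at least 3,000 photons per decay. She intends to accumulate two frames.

At fixed power and binning, a stable cell's expected photon count grows in proportion to exposure. If it delivers photons at rate r, then time t yields N = rt. A first image gives r = N₀/t₀, so reaching a target N takes t = t₀ × N/N₀. When several cells share an exposure, the smallest N₀ among them determines the time needed.

Trouble arises when the first image leaves out dimmer cells that belong in the answer. That happens in mast cell surveys of living dermis, where long-lifetime cells give only about 40% of the signal of short-lifetime cells, reversing the order in unsensitized cultures. A survey must therefore base its exposure and threshold on the long-lifetime group.

Here, all four targets are already located and have short lifetimes, and no population fraction is being estimated. The smallest relevant count is known, so t = 6.8 × 3,000/1,500 = 13.6 seconds. She should accumulate her two frames at the same safe power and fit the decays as planned.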